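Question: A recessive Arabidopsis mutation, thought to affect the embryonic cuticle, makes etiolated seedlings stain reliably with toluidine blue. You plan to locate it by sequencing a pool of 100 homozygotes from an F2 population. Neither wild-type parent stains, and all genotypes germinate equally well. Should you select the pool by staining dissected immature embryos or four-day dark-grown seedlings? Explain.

Model answer: Losing homozygotes before scoring is not a risk, as germination is unaffected. It is more tempting to object that a seedling test comes later than the suspected defect. A delayed observation can mix early faults with subsequent ones. Indeed, seedlings may leak even when their embryos stain like wild type, possibly through the strain of expansion, so dating a defect to seed development requires fully expanded, immature embryos.

That ambiguity matters only when the conclusion concerns timing. Here, staining merely identifies homozygotes. The leak may well begin after germination, but it would mark the same individuals and lead to the same locus.

Use seedlings, which are easier to handle and already known to show the trait. Give stratified seed six hours of light and four days of darkness. Flood the plates for one minute with 0.05% toluidine blue containing 0.4% Tween 20, rinse gently, and pool 100 clearly stained individuals.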